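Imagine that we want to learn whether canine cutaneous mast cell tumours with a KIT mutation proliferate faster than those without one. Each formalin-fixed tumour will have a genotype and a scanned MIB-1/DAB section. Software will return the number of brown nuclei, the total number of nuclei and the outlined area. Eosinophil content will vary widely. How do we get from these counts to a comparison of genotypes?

Let a section contain T tumour cells, of which a fraction p stain, and N other cells, of which a fraction q stain. The software reports (pT + qN)/(T + N). Pure dilution requires q = 0, but some inflammatory and reactive stromal cells do stain. The result exceeds p whenever q exceeds p. Density over area A is (pT + qN)/A, which retains qN. Unequal inflammation could therefore mimic a genotype effect.

To gauge qN's share, identify about 100 software positives on a few inflamed slides, noting intensity. If nearly all are tumour cells, keep all positives. If other cells are common but rarely dark, a stricter threshold might shrink qN, though it also loses pale tumour nuclei. Try strong nuclei per mm² beside the usual measures, starting below 70 on a DAB scale from 0 (darkest) to 255. If other cells are often dark or unidentifiable, try KIT and Ki-67 double labelling.

Unless counting only mast cells, flag tumours with abundant reactive stroma or inflammatory cells above 10% of T as unreliable. Since the inflamed ones may really have a higher p, report the genotype comparison both with and without them.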